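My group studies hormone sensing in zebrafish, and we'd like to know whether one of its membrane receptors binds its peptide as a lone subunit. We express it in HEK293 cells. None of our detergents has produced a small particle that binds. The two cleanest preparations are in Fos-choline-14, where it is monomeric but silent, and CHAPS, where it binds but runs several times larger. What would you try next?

Try Fos-choline-14 supplemented with a small dose of CHAPS before concluding that binding requires several subunits. The large species could simply be incompletely dissolved membrane.

1. Suspend membranes to 2 mg/mL protein in 50 mM HEPES, pH 7.4, containing 500 mM NaCl, 1 µM ligand and 1 mM PMSF.
2. Add Fos-choline-14 to 0.25%, CHAPS to 0.1% and cholesteryl hemisuccinate to 0.035%. Allow five minutes at room temperature before a 45-minute spin at 100,000 × g.
3. Purify by affinity and gel filtration with those three at 0.1%, 0.1% and 0.02%, retaining salt and ligand.
4. Test the monomer fractions for saturable binding and inspect their size by electron microscopy.

Above all, resist washing into mostly CHAPS. When it dominates, oligomers tend to reappear, so equal weights are the limit. Fos-choline-14 makes the micelles, and CHAPS can help without reaching its own micelle threshold.

This recipe is borrowed from one melatonin receptor. If binding is poor, run a CHAPS series with Fos-choline-14 held steady and take the lowest dose giving active monomers.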